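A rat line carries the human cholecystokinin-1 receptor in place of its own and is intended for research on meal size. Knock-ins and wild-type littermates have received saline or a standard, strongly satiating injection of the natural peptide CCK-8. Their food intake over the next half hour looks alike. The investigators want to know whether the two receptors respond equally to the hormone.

Model intake suppression as maximum × x/(x + 1), where x is dose divided by the wild-type half-maximal dose. A k-fold potency loss gives maximum × x/(x + k). The fractional gap is therefore x/(x + 1) − x/(x + k), whose derivative vanishes at x = √k. For k = 9, this peak is half the maximum, but fifty times more peptide leaves only 5%. Strong doses thus conceal the loss.

Accordingly, compare genotypes near the lowest reliably effective wild-type dose and at five times that dose. A gap that closes as CCK-8 increases indicates reduced sensitivity.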